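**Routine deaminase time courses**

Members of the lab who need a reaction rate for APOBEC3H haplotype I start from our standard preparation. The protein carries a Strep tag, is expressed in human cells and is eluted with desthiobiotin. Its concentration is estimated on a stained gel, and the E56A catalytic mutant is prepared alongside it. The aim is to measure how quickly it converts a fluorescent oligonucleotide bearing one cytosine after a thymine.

The standard practice is to assay eluted protein, which can give a false negative when activity does not survive release. That concern arises with GST-tagged haplotype I from insect cells, which should be assayed on freshly washed glutathione beads. Our Strep-tagged protein from human cells retains activity after desthiobiotin elution, so use it in solution as normal.

1. Dilute wild-type and E56A eluates to the same protein concentration, so that the negative control is a fair one.
2. Add substrate to 100 nM and incubate at 37°C. These are starting conditions that you can adjust.
3. Withdraw and stop samples at several times, because one endpoint cannot show whether conversion was linear.
4. Apply uracil DNA glycosylase, then alkali, and separate the DNA on a denaturing gel. This turns deamination into a visible size change.
5. Confirm that the mutant and a sample without glycosylase remain uncut, to exclude contaminating activities.
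6. Subtract background and divide product by the sum of product and remaining substrate, which corrects for loading. Multiply the early slope of this fraction against time by 100 nM to obtain the rate.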